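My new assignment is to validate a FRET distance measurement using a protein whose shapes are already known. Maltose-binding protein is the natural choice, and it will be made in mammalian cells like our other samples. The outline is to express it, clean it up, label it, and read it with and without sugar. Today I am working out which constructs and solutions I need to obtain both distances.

What makes me think that omitting sugar gives an empty protein? It folds among cellular carbohydrates, and one of them, perhaps glycogen, might hold on far longer than maltose does. Wild-type MBP can remain closed even after ion exchange. I would then measure one shape twice and blame my probes for an error of several ångströms.

So the main decision belongs at cloning, where I will include W340A to weaken binding. The cost is a maltose Kd of approximately 280 µM. Occupancy is [L]/(Kd + [L]), which means 1 mM leaves about a fifth of the protein unbound. I will prepare 10 mM and check saturation on the labeled mutant.

I also need sites that approach on closure, sites that separate, and a control without the acceptor site to correct donor quenching. Opposite, saturable changes of approximately the expected magnitude will justify the open assignment.

Nobody has identified the supposed passenger, and the evidence for it is modest. I can include a native pocket for comparison and use it if it switches fully.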